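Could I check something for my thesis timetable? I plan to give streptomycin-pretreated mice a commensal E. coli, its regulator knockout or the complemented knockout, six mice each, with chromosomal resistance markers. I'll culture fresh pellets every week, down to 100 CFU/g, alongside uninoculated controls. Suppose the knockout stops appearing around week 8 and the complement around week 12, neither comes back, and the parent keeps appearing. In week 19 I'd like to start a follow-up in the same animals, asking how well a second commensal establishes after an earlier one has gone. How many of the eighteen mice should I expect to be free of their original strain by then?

The simple arithmetic gives twelve, since the six parent mice remain colonized and the other two groups have been negative for about eleven and seven weeks. That assumes that absence from pellets means absence from the animal.

Marker loss could hide a strain, but chromosomal markers make it an unlikely explanation for two whole groups. Contamination could sustain the parent's signal falsely, but clean uninoculated controls would argue against that. An occasional bad sample cannot explain weeks of consecutive negatives.

The detection limit is harder to dismiss. A pellet weighs only tens of milligrams, and a small population in cecal or colonic mucus could shed less than 100 CFU/g indefinitely. Once the microbiota recovers from streptomycin, it suppresses E. coli strongly, so a less fit strain may be held at very low numbers without being eliminated. Repeated negatives show that it has not rebounded under those conditions, but say little about what happens when competition is removed. The complement's disappearance also suggests that these strains differ in ways the regulator alone may not explain.

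The follow-up makes this important. Establishing a second commensal will probably require streptomycin again, which is just the disturbance that would let a resistant remnant expand. It could then compete with the newcomer in mice labeled as cleared.

The expectation is therefore twelve culture-negative mice, but the number truly free could be anywhere from zero to twelve, and the timetable should not rely on any. Hidden persistence is a substantial risk, although its frequency cannot be estimated from these data. Before week 19, around week 16, the negative mice should receive streptomycin without a new inoculum, housed apart from carriers, with pellets cultured by selective enrichment over the following week or two. Only those that stay negative should enter the follow-up as probably cleared, with comparison animals given the same extra treatment.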